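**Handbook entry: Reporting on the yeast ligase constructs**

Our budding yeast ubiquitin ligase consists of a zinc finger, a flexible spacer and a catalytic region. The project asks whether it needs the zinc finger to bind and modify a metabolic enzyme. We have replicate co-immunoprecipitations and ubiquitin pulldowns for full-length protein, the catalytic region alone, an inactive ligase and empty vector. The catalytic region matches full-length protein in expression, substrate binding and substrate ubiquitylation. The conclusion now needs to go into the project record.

1. **Note the direction of the result.** A large truncation can falsely suggest that a domain is required when activity disappears, because the missing spacer could be responsible. An inactive point mutant can do likewise if the damaged domain hampers its neighbours. Here the catalytic region works alone, so there is no loss to misattribute.

2. **Make the routine background comparison.** Confirm that ubiquitylation exceeds that in the inactive ligase and empty vector lanes, because the cell's own ligases contribute signal. Use unsaturated exposures so that real differences would be visible.

3. **Accept the straightforward reading.** Record that the zinc finger is dispensable for binding and modifying this substrate. A protein without the finger performs both tasks, so another construct that restores the spacer is not needed to settle the question.

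4. **State the conditions.** Give the promoter, strain and substrate, since the finger could still matter at lower abundance or for another target. Do not write that the finger cannot bind the substrate, because a dispensable domain may still make contact.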